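Compensatory mutations are meant to prove that a small RNA pairs with a messenger: spoil the match on one partner, then restore it on the other. But if the altered bases also pair with a second site, both contacts break and only one gets mended, so a real interaction can fail the test.

I also read about Orc4-R267A, used to stop yeast's origin recognition complex hydrolysing ATP. Under stringent conditions it binds DNA poorly too, making hydrolysis look more necessary than it is. Both alterations hit something that two functions share.

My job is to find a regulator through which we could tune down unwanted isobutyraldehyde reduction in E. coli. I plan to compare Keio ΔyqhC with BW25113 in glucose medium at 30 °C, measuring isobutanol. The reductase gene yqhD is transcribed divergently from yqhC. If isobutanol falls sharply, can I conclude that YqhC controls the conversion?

I too would be trusting one alteration to do one thing, and what is shared here is DNA. This strain, JW5849, is known to lack the start of yqhD. As with Orc4, two losses would be charged to one: isobutanol could fall even if YqhC controlled nothing. I could report only a combined disruption.

So I'll first place the construction primers' homology arms on the parent genome, to see exactly what went. Then I'll delete a stretch inside yqhC, sparing yqhD and the intergenic region, sequence the junctions, and measure that strain beside the parent and a yqhD knockout.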